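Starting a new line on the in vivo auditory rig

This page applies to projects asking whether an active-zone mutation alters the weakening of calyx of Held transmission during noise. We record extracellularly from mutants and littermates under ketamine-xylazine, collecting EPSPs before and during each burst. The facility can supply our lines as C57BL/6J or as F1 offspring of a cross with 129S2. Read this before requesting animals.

1. Request C57BL/6J, aged 30–60 days, and verify hearing. The hybrids' faster spontaneous firing probably depresses their synapses beforehand, leaving sound little effect.
2. Count every neuron's spikes in silence. Those below 20 Hz reveal most, but expect half or fewer to qualify.
3. Divide late-burst maximum EPSP slope by its pre-sound value. Look for about 0.6 in your first quiet controls, because support for the strain choice is limited.
4. Compare genotypes at similar firing rates, separately below and above 20 Hz, because pooling can hide a difference.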